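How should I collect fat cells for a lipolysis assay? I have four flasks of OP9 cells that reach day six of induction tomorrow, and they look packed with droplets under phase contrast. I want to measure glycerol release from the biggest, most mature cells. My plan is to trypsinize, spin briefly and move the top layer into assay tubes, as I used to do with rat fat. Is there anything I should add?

Your cells are day-six OP9, so expect the adipocytes in the pellet. It should hold all stages, about 7–40 µm, including many cells above 35 µm, and skimming could collect almost nothing. Some cultures, such as C3H10T1/2, can yield floating adipocytes, and the difference is unexplained.

Recovery is not guaranteed, so save an unspun aliquot, spin gently, and compare counts and diameters in both fractions against it before discarding either. Wash and use any floating layer. Otherwise, separate gently by size with a micropillar array, since conventional sorters can lose half your large cells or more.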